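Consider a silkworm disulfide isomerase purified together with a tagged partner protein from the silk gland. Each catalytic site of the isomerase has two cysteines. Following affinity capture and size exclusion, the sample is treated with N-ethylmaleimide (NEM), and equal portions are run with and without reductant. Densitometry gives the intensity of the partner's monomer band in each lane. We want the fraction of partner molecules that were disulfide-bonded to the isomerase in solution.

Call that fraction f. Reduction releases every partner molecule, giving monomer intensity R. If a fraction s of the bonds survives preparation, the nonreduced monomer intensity is N = R(1 − fs). Therefore

1 − N/R = fs.

The usual reading assumes s = 1. Yet beside the bond sits the isomerase's resolving cysteine. If folding shields it from NEM, it can attack during unfolding, ahead of the surrounding reagent, and s may be well below one half. Extra NEM or time need not alter s, so a constant result cannot show that s = 1. All we know is that f ≥ 1 − N/R.

One equation cannot fix two unknowns, which dictates the remaining work.

First, obtain the associated fraction a from the molar ratio of isomerase to partner on a reducing gel, assuming one isomerase per complex. Every linked molecule is associated, so

1 − N/R ≤ f ≤ a.

Second, measure the lower limit under fixed conditions: 20 mM NEM for 10 minutes at room temperature, followed by nonreducing SDS buffer at 95°C for 5 minutes. A wide interval means either noncovalent binding or lost bonds.

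Third, push s toward one by changing the resolving cysteine to alanine, and process this complex in parallel. This is the most informative step, since a rise toward a implicates that residue. Change each site separately and demand wild-type mobility, or the equation may describe a different species. If partner folding suffers, co-express a helper isomerase that does not co-purify.

Fourth, eliminate the partner's proposed linking cysteine. If a collapses while the protein remains stable, association probably needs the bond.

Last, report both limits and the mutant value. Removing the resolving cysteine can raise f as well as s, so the mutant does not solve for wild-type f. Shielding is itself an inference from limited evidence, and s cannot be carried over from another complex.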